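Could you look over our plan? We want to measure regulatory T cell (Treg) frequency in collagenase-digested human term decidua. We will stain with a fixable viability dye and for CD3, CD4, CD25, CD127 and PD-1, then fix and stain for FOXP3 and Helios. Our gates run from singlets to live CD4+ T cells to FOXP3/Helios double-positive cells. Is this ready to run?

Most people would worry about dead cells in the digest binding antibody, but your viability dye lets you exclude them.

What caught my eye was CD127, because it is often used to discard cells before their identity is examined. A filter modelled on typical members of a population undercounts the atypical ones. Some decidual Tregs express CD127, so the CD25-high CD127-low gate used for blood can lose them. That is why live decidual sorts may do better with CD25-high CD26-low Tregs and a broad CD25-low/intermediate conventional gate, although reports are mixed and anyone sorting should check locally.

For that loss to occur, however, CD127 has to decide which cells go forward, and it appears nowhere in your gating sequence. Neither does PD-1. Every live CD4+ T cell reaches the FOXP3/Helios plot, where a CD127-positive Treg counts like any other. Run it as written.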